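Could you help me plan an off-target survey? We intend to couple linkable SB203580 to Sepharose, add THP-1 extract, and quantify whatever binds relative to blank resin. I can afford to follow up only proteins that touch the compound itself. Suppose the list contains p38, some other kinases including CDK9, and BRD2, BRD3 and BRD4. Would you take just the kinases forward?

Keep the three BET proteins too. Several unrelated kinase ligands enrich them together, and LY294002 binds a BRD4 bromodomain itself. Your ligand also enriches them, though less certainly, and whether it occupies a bromodomain is unsettled.

Divide one extract four ways: blank resin, and ligand resin with vehicle, saturating I-BET151, or MgATP. Probe for BRD4, BRD3 and CDK9. Look for BET signal above blank that I-BET151 removes without removing CDK9, and that survives when MgATP displaces CDK9. That pattern supports direct binding. Pending those blots, carry all three forward as putative direct binders that might yet prove indirect.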